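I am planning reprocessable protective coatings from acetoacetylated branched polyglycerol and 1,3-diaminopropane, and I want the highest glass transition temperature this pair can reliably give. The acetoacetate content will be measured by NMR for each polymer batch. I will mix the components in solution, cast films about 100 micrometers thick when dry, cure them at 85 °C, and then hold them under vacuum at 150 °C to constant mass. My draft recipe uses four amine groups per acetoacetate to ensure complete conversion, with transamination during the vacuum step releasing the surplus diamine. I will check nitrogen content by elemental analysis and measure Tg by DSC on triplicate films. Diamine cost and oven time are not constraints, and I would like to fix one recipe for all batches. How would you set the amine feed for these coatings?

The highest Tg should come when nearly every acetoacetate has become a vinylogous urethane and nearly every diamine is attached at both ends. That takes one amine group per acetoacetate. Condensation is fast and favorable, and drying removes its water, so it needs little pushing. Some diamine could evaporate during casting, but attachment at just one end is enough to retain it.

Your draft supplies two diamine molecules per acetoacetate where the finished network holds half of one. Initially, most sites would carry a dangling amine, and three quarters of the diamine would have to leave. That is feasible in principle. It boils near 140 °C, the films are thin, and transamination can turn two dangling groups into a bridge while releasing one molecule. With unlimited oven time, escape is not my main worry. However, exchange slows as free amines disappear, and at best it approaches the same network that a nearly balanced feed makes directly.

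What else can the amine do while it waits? A dangling end can curl back onto the enamine carbon that carries its other nitrogen. Counting three methylenes, two nitrogens and that carbon gives a six-membered cyclic aminal, which should close readily. The site would then hold a whole diamine, with neither a bridge nor a primary amine ready for exchange. The more sites you leave singly capped, the more opportunity there is for this, and reaching constant mass would not show that the rings had reopened.

That argument identifies a risk without giving its size. The rest comes from a small set of measurements on these coatings: with this diamine, Tg tops out just above balance and falls at large excess despite stripping at 150 °C, whereas longer ether diamines level off. Rings are the probable reason, and elemental analysis can miss the damage.

I would use 1.1 amine groups per measured acetoacetate, or 0.55 diamine molecules, and keep your vacuum step. The small surplus allows for casting losses and supports reprocessing. The exact optimum is approximate, so check Tg and solvent swelling once at 1.0, 1.1, 1.2 and 1.5 before adopting it for every batch.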